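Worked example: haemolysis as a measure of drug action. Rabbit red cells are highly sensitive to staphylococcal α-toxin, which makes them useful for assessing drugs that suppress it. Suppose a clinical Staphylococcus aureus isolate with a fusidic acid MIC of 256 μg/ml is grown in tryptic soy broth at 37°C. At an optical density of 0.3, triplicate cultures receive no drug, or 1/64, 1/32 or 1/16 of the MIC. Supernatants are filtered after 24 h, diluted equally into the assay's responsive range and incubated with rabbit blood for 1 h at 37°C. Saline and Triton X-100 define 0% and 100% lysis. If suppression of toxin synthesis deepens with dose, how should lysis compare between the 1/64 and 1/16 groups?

Your three doses work out to 4, 8 and 16 μg/ml. Fusidic acid inhibits translation, so it is fair to ask whether the highest dose could lower haemolysis simply by leaving fewer bacteria. However, it is still sixteenfold below this isolate's MIC, and you add it to an established culture. Going from an optical density of 0.3 to stationary phase takes roughly four or five doublings. Even if doubling slowed from about 30 to 60 minutes, that would use only a small part of your 24 hours. Halving the toxin through cell number alone would require about half the biomass, whereas final densities are likely to be similar. A density reading at harvest will confirm that.

Drug carried into the blood assay should contribute little, since it is at most about 30 μM before dilution, well below the levels at which detergent-like lysis would be expected, and it cannot stop finished toxin by blocking translation. Saturation could hide a difference because rabbit cells are so sensitive, but your equal dilution into the responsive range deals with that.

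You should therefore see less lysis with the 1/16 MIC supernatant than with the 1/64 supernatant, with 1/32 between them and the untreated group highest. That means less released haemoglobin and a lower percentage on your saline-to-Triton scale. The size of the gap need not be proportional to the change in toxin, because the lysis curve is sigmoidal.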